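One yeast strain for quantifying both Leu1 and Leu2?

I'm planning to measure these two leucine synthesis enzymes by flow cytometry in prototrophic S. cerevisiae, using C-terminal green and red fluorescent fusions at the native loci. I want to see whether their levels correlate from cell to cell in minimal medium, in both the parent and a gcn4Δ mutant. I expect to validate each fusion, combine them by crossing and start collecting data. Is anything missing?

Test the finished two-colour strain on minimal plates with and without leucine, in both genotypes, before collecting data.

Two individually acceptable tags can be unacceptable together. The known example involves arginine synthesis: in at least one prototrophic yeast background, C-terminal epitopes on Arg2 and Arg5,6 produce an auxotroph, though neither visibly affects growth alone. Delete SAM5 and that combination grows, while tagged Arg7 plus Arg5,6 now needs arginine. This doesn't show that fluorescent Leu1 and Leu2 will fail, but it does mean your separate validations can't settle the matter. A leucine shortage could shift both signals and distort the correlation you want.

For average levels I'd use one fusion per strain. A per-cell correlation needs both, so do this:

1. Recover two independent two-colour isolates for each genotype and verify both loci. Make sure the cross hasn't introduced an auxotrophic marker.
2. Add untagged, green-only and red-only controls of the same genotype. In particular, judge gcn4Δ against gcn4Δ, because that deletion itself affects amino acid synthesis.
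3. Wash away the growth medium. Rich medium provides leucine, so healthy growth there tells you little.
4. Bring each suspension to OD600 0.5, make a tenfold series and spot 3 μL of each step on minimal plates with and without leucine.
5. Incubate together and compare across the whole series. If either isolate does worse than its controls without leucine, shelve that pair.

After a failure, you could try a different fluorescent protein or the other end of one enzyme. There's no assurance that this will work, so repeat the spotting with the replacement, and use the single-colour strains for averages meanwhile. If you later want to equate brightness with leucine production, measure flux too, as plates won't establish it.

When both isolates match their controls in the parent and in gcn4Δ, book the cytometer.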